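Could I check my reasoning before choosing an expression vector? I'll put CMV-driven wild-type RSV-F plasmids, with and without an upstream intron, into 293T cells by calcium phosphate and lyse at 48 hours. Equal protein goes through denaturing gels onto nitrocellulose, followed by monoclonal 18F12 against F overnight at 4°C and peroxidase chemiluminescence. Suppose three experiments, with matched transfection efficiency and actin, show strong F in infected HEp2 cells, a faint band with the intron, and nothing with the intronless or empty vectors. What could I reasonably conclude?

Let's start with whether the blot could miss abundant F. The infected cells show that 18F12 recognises F after denaturation and transfer, and the intron lane shows that it detects the plasmid product. Chemiluminescence typically detects roughly a nanogram or less, while a well-expressed protein at 0.1% of a 20 µg load would supply about 20 ng. We could miss a trace, but hardly good expression.

Could F be made and then destroyed? With a half-life of roughly ten hours, we would need turnover in about an hour to lose tenfold. F folds and reaches the surface without other viral proteins, so that is unlikely, and both plasmids encode the same protein anyway. A likelier bottleneck is the RNA: this AU-rich gene is normally transcribed in the cytoplasm and is vulnerable to premature polyadenylation and poor export when made in the nucleus.

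We can conclude that wild-type F accumulates poorly from these CMV plasmids, and that the intron helps without giving strong expression. We cannot calculate a fold gain from a blank lane or identify the limiting step. Of these two vectors we would choose the one with the intron, but for useful yields we should try codon-optimised F with internal polyadenylation signals removed.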